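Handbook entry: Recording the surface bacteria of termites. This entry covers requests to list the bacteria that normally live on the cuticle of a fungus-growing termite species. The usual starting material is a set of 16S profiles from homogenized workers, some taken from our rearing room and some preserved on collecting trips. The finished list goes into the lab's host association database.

1. Label every profile with its tissue and time in captivity. Pooling all detections can inflate the list, because reared insects may gain bacteria that wild ones lack. This caution rests on limited evidence from fungus-farming ants, so check it in termites using step 6.
2. Preserve young and old workers from several mounds at collection. Do this for each species, since one host's retention of native strains indoors does not vouch for another's.
3. Sequence dissected cuticle and gut separately, with blanks and without culturing. Even a wild homogenate cannot show location, as gut and surface relatives may have nearly identical 16S genes. Culturing can magnify rare strains.
4. Enter "present" when wild cuticles are consistently positive, and "absent" when adequately sampled wild cuticles are negative, whatever the reared workers carry. Name the population and body site, because absence applies only to those.
5. Enter "unknown" when only reared or homogenized workers are available, since neither establishes natural surface carriage.
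6. Resample the same colonies after rearing. Bacteria appearing only then were probably acquired in the laboratory.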